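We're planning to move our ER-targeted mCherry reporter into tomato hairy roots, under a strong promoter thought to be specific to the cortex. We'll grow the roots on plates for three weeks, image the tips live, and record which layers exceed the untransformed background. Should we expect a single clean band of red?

Possibly not. You are treating every cell that contains a stable protein as a cell that made it. When cells can acquire protein from one another, that rule inflates the number of producers. In zebrafish, for example, wounded muscle fibres can redden after nearby fluorescent cells are killed, probably by taking up what spills out.

Your cortex would be the donor, and the layers connected to it by plasmodesmata the recipients. Faint flanking bands could persuade you to discard a perfectly specific promoter.

In Arabidopsis roots, ER-targeted mCherry constructs can give rise to free mCherry, which spreads outward in a repeatable gradient. For tomato this is only a suspicion, so test it. Take thin, highly magnified sections through nuclei in the flanking layers, raising the exposure to suit them. Expressing cells should show a lacy ER and a nuclear rim. If the dim cells instead have filled nuclei and cytoplasm, fading with distance from the cortex, report them as probable recipients and leave them out of the assigned domain.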